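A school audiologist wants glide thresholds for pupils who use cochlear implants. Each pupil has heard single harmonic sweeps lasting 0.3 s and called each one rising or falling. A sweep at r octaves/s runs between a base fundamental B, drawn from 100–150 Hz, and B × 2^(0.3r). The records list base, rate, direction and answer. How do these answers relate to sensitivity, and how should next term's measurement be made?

Each answer arises from two impressions: direction and overall height. Mean height in octaves is h = log₂B + 0.15r. In a simple model, direction supplies evidence s, and height adds a pull b(h) toward "up". With Φ the cumulative normal, accuracies are

P_rising = Φ(s + b(h)) and P_falling = Φ(s − b(h)).

Roving B merely varies the pull. Because h also grows with r, the pull can outgrow s, and steep falls get called "up". No constant bias term describes this.

Height must therefore be equal across the alternatives. Play a reference, then its copy and reversal in random order, all spanning one range, and ask which differed. Height now favors neither choice.

Implants convey pitch weakly, so double rates from 0.17 to 11 octaves/s, expecting thresholds near 2.5. That figure is tentative, so bracket each pupil's transition. Children also plateau early, so fit each direction's Weibull function of log rate with a broad lapse prior, 0 ± 30%. Define d′ = Φ⁻¹(P_rising) + Φ⁻¹(P_falling) from the fits, and report the rate at 0.77, roughly 65% correct, since higher criteria approach the plateau.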